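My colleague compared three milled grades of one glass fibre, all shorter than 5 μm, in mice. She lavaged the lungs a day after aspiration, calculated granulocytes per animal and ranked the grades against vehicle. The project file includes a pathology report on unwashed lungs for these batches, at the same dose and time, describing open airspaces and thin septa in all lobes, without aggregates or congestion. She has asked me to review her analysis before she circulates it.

Her approach is sound, and she can rank the grades by their counts.

Lavage can mislead when fibres, particularly long mineral ones, produce congestion, cell aggregates and thickened interstitium. Cells may then stay in the lung during washing, making a damaging material look mild. Here the pathology report covers the same batches, dose and interval, and finds none of those changes in any lobe. There is no reason to think that one grade holds back more cells than another, and no need to use further animals.

The remaining review is routine.

1. Confirm that every mouse was washed in the same way, with three 0.8 mL portions of cold saline, and that recovered volumes were logged. Any exclusion for a leaking cannula should follow one rule across groups.
2. Check that the differential counts were read on coded slides, with the same number of cells examined per animal.
3. Recalculate each animal's result as total recovered cells multiplied by the granulocyte fraction. Percentages alone would hide differences in total cell yield.
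4. Give the number of fibres delivered beside the mass dose. Divide dose mass by mean fibre mass, which is density × π × diameter² × length / 4. At equal mass and diameter, a shorter grade supplies more fibres.
5. Compare the grades with vehicle and with each other, treating the mouse as the experimental unit and allowing for multiple comparisons. Plot individual values with confidence intervals.
6. Report the resulting order, leaving grades unseparated where the data cannot distinguish them.

She should cite the pathology report and circulate the analysis once these checks are complete. Her conclusion applies to acute inflammation at this dose, since long-term safety also depends on exposure and on how long the fibres persist.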